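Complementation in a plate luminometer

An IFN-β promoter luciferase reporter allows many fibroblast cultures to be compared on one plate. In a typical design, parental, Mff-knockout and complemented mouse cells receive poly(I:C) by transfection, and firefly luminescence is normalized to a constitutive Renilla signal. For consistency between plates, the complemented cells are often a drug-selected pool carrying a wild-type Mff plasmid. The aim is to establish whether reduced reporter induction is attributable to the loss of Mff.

The light in this assay comes from promoter activity downstream of MAVS, whose clustering is supported by unphosphorylated Mff. When wild-type Mff is stably expressed, it can accumulate excess phosphate at serine 146, an AMPK site. The protein remains detectable and promotes fission, yet reporter induction may stay at knockout levels. Renilla normalization cannot correct this, and neither expression nor morphology reveals it.

Complement the cells transiently instead. Lipofect about 1.25 µg of Mff plasmid per six-well culture, scaling down for smaller wells, and equalize DNA with empty vector. After about 24 hours, transfect well-fed cells with 1 µg/mL low-molecular-weight poly(I:C), retaining unstimulated wells. Pilot the reading time around eight hours.

Validate the add-back in parallel lysates by comparing phosphorylated Mff, relative to total Mff, with the parental value. Where a permanent line is essential, S146A restores induction, although it largely uncouples Mff from AMPK.

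Evidence for this effect is narrow and concerns selected plasmid lines. Inducible, low-copy viral and knock-in systems remain untested, and the same blot can be used to check them.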